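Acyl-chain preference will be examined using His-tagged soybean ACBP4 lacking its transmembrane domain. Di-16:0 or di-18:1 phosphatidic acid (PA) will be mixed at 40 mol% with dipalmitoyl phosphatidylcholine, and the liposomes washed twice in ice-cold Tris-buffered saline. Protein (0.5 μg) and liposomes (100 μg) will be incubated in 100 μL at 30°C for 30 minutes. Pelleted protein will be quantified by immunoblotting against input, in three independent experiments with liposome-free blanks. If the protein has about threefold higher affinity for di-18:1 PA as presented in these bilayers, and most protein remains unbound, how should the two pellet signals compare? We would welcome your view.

The di-18:1 PA pellet should give roughly three times the signal of the di-16:0 pellet, after subtracting the liposome-free blank and normalising to input.

This follows from the large excess of lipid. The reaction contains roughly 1.4 mM total lipid, including about 0.55 mM PA, against protein on the order of 0.1 to 0.2 μM. Even if only a small share of the PA is exposed, the protein will hardly deplete the available surface. The ratio of bound to free protein is therefore proportional to affinity, and because most protein stays free, the pellet signal nearly is too. For illustration, 5% bound with di-16:0 PA would correspond to about 14% with di-18:1 PA, and 10% would correspond to 25%. A ratio slightly below three is thus expected.

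The two bilayers will differ physically at 30°C. The fully saturated mixture will be in the gel phase, whereas the di-18:1 mixture will contain fluid regions. This could contribute to why the protein prefers one, but the stated affinity refers to PA as presented in these bilayers, so any packing effect is already included and the prediction is unchanged.

The blanks account for protein that sediments by itself, and three independent experiments should resolve a difference of this size with bands in the blot's linear range. The result would be fairly reported as an approximately threefold preference for liposomes containing di-18:1 PA.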